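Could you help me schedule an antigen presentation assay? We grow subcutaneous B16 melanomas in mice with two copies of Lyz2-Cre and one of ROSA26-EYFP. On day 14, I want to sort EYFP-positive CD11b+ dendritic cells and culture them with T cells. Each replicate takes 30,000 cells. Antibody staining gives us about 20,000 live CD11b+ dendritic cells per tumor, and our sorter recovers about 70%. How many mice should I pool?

First measure how many of those dendritic cells are yellow in day 14 tumors. Define them by surface markers, and set the EYFP threshold with a melanoma from a Cre-negative mouse.

Tumor labeling can be much poorer than healthy spleen suggests, even in Cre homozygotes. For mammary tumors, a working guess is half of CD11b+ dendritic cells, monocytes and macrophages, and just a fifth of neutrophils. Experience differs between labs, and melanoma needs its own numbers.

Stain blood and lung from the pilot animals too. Lung neutrophils should label better than tumor neutrophils, and almost fully positive alveolar macrophages confirm that the cross works.

Then multiply live target cells by labeled fraction by recovery. If your pilot gave 0.5, that would be 20,000 × 0.5 × 0.7 = 7,000 cells per mouse. Dividing 30,000 by this and rounding up gives five mice per replicate.

If your question concerns all CD11b+ dendritic cells, leave EYFP out of the sort gate, since the labeled ones may be atypical.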